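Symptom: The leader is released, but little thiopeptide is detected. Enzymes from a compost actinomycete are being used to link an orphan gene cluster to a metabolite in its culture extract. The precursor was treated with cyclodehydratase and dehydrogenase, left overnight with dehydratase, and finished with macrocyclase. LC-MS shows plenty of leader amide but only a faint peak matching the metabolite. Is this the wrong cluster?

Before rejecting the cluster, search one water lighter. Overnight dehydration without ring closure can modify a serine that survives in the organism, even when every azole is correct. Lactazole behaves this way, losing five waters instead of four.

1. Count the serines remaining after azole formation and provisionally subtract 18.011 Da for each. Allow for threonines too.
2. Check that prediction against an aliquot taken before macrocyclase addition.
3. Deduct the leader amide and another 18.011 Da to obtain the neutral macrocycle mass.
4. Extract that product, the metabolite and at least one water on either side in 0.1 m/z windows. Doubly charged neighbors sit 9.005 apart.
5. Repeat with every enzyme present from the outset, and compare retention time and fragmentation with the authentic metabolite.

Also try adding dehydratase and macrocyclase together after the azoles. With lactazole, this reverses the error to +18 Da, apparently because cyclization overtakes a slow dehydration. These expectations rest on one pathway, and others naturally install azoles first, so run all three schedules before judging your cluster.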